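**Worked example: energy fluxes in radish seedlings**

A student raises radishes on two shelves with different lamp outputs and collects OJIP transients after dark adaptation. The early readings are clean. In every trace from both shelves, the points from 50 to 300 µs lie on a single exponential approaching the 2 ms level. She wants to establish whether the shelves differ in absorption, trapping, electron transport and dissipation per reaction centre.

Comparisons across growth light can mislead when photosystem II units share excitation to different degrees. Such connectivity makes the early rise sigmoidal and depresses the calculated fluxes, which then need multiplying by 1 + C, where C measures the departure from an exponential rise.

Here the rise is already exponential in both groups, as expected for independent units. C is effectively zero, so the standard JIP-test is appropriate.

Read F50 at 50 µs, F300 at 300 µs, FJ at 2 ms and the maximum Fm. For each seedling, calculate the following quantities.

- φ = 1 − F50/Fm
- VJ = (FJ − F50)/(Fm − F50)
- M0 = 4(F300 − F50)/(Fm − F50)

Trapping per centre is M0/VJ. Divide trapping by φ to obtain absorption, and multiply trapping by 1 − VJ to obtain electron transport. Dissipation is absorption minus trapping.

The student should compare these values between shelves in the usual way and report the differences with confidence intervals.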